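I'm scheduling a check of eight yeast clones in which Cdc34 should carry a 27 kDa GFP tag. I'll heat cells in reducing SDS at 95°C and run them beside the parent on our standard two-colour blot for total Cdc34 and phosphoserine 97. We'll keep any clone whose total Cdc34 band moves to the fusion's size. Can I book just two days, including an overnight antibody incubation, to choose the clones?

You might wonder whether the tagged and untagged forms will separate, but 27 kDa is an easy gap on an ordinary gel.

Your blot does include a modification-specific readout, and those can fail through sample preparation even when the protein comes through. For reasons not understood, heating cells in SDS can blank the phosphoserine 97 channel while total Cdc34 stays detectable. Anyone asking whether the fusion is phosphorylated would need to compare unheated bead lysis before believing a negative.

Your selection rule, however, uses only the position of the total band. The phospho channel could be empty in all nine lanes and you would keep exactly the same clones.

Book the two days and use hot SDS. Extract, run and transfer on the first day, incubate overnight, then image on the second and keep the clones with the shifted band.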